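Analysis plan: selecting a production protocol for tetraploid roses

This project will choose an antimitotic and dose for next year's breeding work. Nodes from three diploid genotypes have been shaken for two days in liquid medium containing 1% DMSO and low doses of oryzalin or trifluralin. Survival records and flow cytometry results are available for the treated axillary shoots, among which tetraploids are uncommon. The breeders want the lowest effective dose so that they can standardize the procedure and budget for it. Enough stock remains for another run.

A dose will count as effective only if its yield exceeds that of a matched drug-free control screened for ploidy. Shaking in liquid with solvent can produce tetraploids and mixoploids by itself, even in axillary shoots. Choosing the lowest dose that gave any tetraploids could therefore commit the program to a dose that does nothing. The existing records will be described as polyploids recovered after treatment, with the drugs' contribution unknown.

1. **Controls.** The next run will include several concentrations and a concurrent solvent-only group for each genotype, matched for shaking, duration and subculturing. Evidence for background doubling is limited, so no standard rate will be assumed. Untreated stock will also be checked for mixoploidy.
2. **Numbers.** Controls will be as large as treatments, with enough nodes to leave at least 60 survivors. Zero polyploids among n shoots gives a 95% upper limit of roughly 3/n, or 5% at that size.
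3. **Screening.** One shoot per surviving node in every group will undergo identical flow cytometry. Tetraploids, mixoploids and octoploids will be counted separately.
4. **Estimation.** Tetraploid yield will be calculated per starting node and per survivor. The drug effect will be treated minus control yield, with a 95% confidence interval and Fisher's exact test. Mortality will be compared likewise, since losses in shaken controls can be high and erratic.
5. **Dose response.** A rising yield will support a drug effect. A plateau well above the control will be read as possible saturation.
6. **Alternative exposure.** If yields remain low, we will pilot ten weeks on solid medium with 5 µM trifluralin and about 0.04% solvent, with its own control. These settings are only a starting point for roses.
7. **Selection.** We will favor the protocol that most exceeds its own control, taking the lower dose where results are comparable. The budget will use its total yield of stable tetraploids, which are useful whatever caused them.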